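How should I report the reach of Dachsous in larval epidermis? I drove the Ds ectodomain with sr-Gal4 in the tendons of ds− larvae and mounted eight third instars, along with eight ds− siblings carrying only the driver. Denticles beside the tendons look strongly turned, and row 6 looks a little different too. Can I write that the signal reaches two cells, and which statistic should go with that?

**Best answer:** Hold off on two cells. Weak distant changes also appear when Ds is driven in larvae lacking Fat, where Ds–Ft bridges cannot form, so no test on your two groups can establish relay.

Raise ft− larvae with the same driver and construct, plus ft− larvae with the driver alone, in matched backgrounds. You need both because ds− and ft− cuticles already differ. Start with at least five each, adding more if the variance demands it.

Score blind, per row and larva, using (anterior − posterior)/(all denticles, including sideways ones). Then calculate this, with a confidence interval across larvae:

(ds− with construct − ds− baseline) − (ft− with construct − ft− baseline)

Report the farthest distance with a remaining shift toward the tendon, provided the intervening cells respond. Confirm distances from cell outlines, and skip row 3, which sits between sources. Check that adjacent ft− rows are not clearly repolarised and that row 6 tracks row 5.

The subtraction assumes similar nonspecific effects in both mutants, and a wide interval leaves weak relay open.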